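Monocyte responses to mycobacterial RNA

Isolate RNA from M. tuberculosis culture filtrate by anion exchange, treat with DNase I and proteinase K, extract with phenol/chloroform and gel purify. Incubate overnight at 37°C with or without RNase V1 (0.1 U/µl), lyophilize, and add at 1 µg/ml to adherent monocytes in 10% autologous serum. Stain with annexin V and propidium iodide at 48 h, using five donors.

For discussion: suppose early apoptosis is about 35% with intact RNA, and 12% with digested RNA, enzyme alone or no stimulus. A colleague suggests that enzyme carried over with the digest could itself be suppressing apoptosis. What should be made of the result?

Let's line up what each well receives. Both RNA samples come from the same preparation, spend the night at 37°C and are lyophilized, so handling losses and purification residues should largely cancel. What differs is whether the RNA has been cut and whether enzyme is present. Lyophilizing doesn't remove the enzyme, so our colleague is right that it reaches the cells.

Now we ask what it would have to do there. If it were a general survival factor, we'd expect enzyme alone to pull apoptosis below the unstimulated 12%, and it doesn't. Strictly, that tests only spontaneous death, so the enzyme could still block an induced pathway. But it would have to erase the whole 23-point increase while leaving the background untouched, by some action unrelated to cutting RNA. We have no good reason to expect that of a nuclease diluted into medium whose serum already contains ribonucleases. If it simply carries on digesting the added RNA in the well, our conclusion is the same.

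We should also consider whether the digest drives cells through apoptosis faster, so that they leave the early gate by 48 h. That would require a sizeable rise in propidium iodide-positive or lost cells. It is unlikely, given that the digest lands exactly on both controls, and we can check it in the data we already have.

So we should take the result as it stands: the preparation induces monocyte apoptosis, and the activity depends on RNA that RNase V1 can destroy. That fits a role for base-paired or structured RNA, although an overnight digest doesn't prove a structural requirement. Suppression by carried-over enzyme is an unlikely explanation. If we want to answer it directly, we can add the same amount of enzyme to an RNA-independent inducer, at a dose giving about 35% apoptosis, and we should expect no protection.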